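An alteration aimed at one function often damages another, and so overstates the need for the first. Consider Rev, a viral protein that exports RNA from the nucleus. A mutation chosen to prevent its self-assembly also keeps it from accumulating there. Even RNAs that tolerate poor assembly go unexported, and assembly wrongly appears indispensable.

**Worked case**

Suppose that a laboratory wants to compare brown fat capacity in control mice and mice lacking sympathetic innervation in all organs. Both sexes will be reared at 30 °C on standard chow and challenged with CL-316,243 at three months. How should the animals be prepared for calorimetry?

Here too, the alteration affects something else that the readout requires, so one failure can masquerade as another. Rev must reach the nucleus, and oxygen must reach the fat. Under the customary pentobarbital, hearts and lungs without sympathetic input probably cannot increase delivery enough. Normal fat can then appear severely defective.

The mice should therefore remain conscious, with handling noise controlled by other means. Allow 90 minutes of solitary acclimation at 33 °C, give a saline injection, and wait for expenditure to settle. Inject CL-316,243 subcutaneously at 1 mg/kg and follow the response for three hours. Before assigning any deficit to brown fat, bypass the circulation by measuring oxygen consumption in a fresh collagenase digest, at baseline and with 1.25 µM CL-316,243.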